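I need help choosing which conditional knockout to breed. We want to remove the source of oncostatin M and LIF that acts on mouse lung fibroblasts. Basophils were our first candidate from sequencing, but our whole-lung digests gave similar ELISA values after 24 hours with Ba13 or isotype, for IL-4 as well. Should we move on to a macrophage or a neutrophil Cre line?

Hold off on breeding, because you have not excluded basophils. Flat IL-4 means there is no evidence that you activated them. Lung basophils transcribe Cd200r3, but in digests Ba13 at 1 µg/mL can fail to trigger cells that respond well through FcεRIα. Your harvest was also late for LIF, which returns to control levels by 24 hours even after effective stimulation.

Plate fresh digest at a million cells per well and add the anti-FcεRIα antibody MAR-1 at 1 µg/mL. Naive mice will do, and priming is unnecessary. Assay supernatants from 3 hours, when spontaneous release is lower. Other groups have had mixed outcomes, so verify the difference yourself with parallel Ba13, isotype and untreated wells.

If MAR-1 raises all three cytokines, keep basophils on your shortlist and repeat after depleting or purifying them. That step matters because MAR-1 also binds some Fcγ receptors and neutrophils express oncostatin M transcripts. If only IL-4 rises, other sources become more attractive. If nothing rises, troubleshoot the preparation before choosing any Cre line.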